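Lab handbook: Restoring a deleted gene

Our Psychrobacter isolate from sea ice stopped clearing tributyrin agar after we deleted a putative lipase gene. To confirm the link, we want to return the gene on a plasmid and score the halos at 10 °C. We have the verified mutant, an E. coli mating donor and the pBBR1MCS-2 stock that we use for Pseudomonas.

A transconjugant colony grows only if the delivered plasmid is maintained. Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter, and better mating cannot cure that.

1. Unless a vector is already proven in this isolate, start with a mobilizable shuttle such as pPS-BR, because its replicon comes from Psychrobacter.
2. If you cannot obtain one, add a native plasmid's replication gene, promoter and origin to pBBR1MCS-2, leaving the backbone's functions intact. Avoid close relatives of resident plasmids, since they may be incompatible.
3. Before cloning, mate the empty shuttle and plain vector into the mutant separately, and compare transconjugants per recipient. Laboratories report mixed results, and plain pBBR1MCS-2 supports complementation in at least one strain, so ours needs its own test.
4. If only the shuttle gives colonies, suspect replication. If neither does, check the donors with our Pseudomonas, because transfer may have failed.
5. Recover intact plasmid, and measure the fraction of colonies still resistant after unselected growth as long as the halo assay. Plasmid loss could mimic failed complementation.
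6. Clone the lipase gene into the backbone that passes.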